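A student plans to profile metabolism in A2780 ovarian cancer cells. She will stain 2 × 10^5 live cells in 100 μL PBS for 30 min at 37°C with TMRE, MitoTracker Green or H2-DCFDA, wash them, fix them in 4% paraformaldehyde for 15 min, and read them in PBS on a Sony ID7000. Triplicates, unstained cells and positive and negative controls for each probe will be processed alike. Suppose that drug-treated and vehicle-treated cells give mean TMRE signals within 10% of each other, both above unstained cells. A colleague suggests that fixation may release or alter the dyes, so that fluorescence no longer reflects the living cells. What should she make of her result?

What keeps TMRE in a mitochondrion? It is a mobile cation held there by membrane potential, with no anchor that formaldehyde can crosslink. Fifteen minutes in 4% paraformaldehyde abolishes that potential, and the fixative and PBS then let the dye escape. I expect essentially all the potential-dependent signal to be lost. Some dye will stick to membranes, so exceeding unstained cells proves little.

The other probes are also vulnerable. MitoTracker Green is poorly retained after fixation, and oxidised DCF can leak through damaged membranes. Even the PBS matters, since half an hour without nutrients can shift metabolism, although I expect that to be much smaller than the fixation effect.

I think her colleague is right, and the similar readings say nothing reliable about whether the drug changes mitochondrial potential. Her identically fixed depolarised control will probably read much like vehicle, confirming that the assay has lost its range. She should repeat the staining in medium or glucose-containing buffer and promptly read all three probes in live, unfixed cells, with a viability dye and an FCCP control for TMRE. Only if FCCP clearly lowers the signal would matching drug and vehicle readings suggest little change in potential.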